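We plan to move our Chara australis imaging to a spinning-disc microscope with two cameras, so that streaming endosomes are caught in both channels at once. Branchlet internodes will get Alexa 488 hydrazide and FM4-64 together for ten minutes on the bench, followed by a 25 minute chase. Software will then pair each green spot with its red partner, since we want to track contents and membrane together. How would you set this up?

Most people would align the cameras, give that brief pulse and expect a red partner for every green spot. Yet even with perfect alignment, over two fifths of the Alexa-positive endosomes in these cells will show no detectable FM4-64. Simultaneous exposure removes displacement between channels, but your software would still report many unpaired spots, which are easily misread as sorted cargo.

Change the labelling. Keep the cells on ice for 45 minutes in 2 mM Alexa 488 hydrazide plus 10 µM FM4-64, wash, and give them about 40 minutes at room temperature. Green puncta appear in the cytoplasm only after warming. When you then record in the endoplasm, more than nine in ten should have a red partner. The benefit may come from the longer loading and chase, so don't credit it to the chilling in your write-up.

Have the software report the paired share of green spots separately from intensity correlation, which can stay moderate despite nearly complete pairing. Build your tracking runs around the 45 minute cold load.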